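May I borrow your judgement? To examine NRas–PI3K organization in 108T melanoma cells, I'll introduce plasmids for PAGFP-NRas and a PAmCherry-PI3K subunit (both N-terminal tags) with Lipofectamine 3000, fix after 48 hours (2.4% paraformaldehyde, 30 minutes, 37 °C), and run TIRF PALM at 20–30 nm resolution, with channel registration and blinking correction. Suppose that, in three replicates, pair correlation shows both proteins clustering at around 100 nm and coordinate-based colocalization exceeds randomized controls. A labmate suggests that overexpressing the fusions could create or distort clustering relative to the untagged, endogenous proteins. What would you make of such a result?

Let's ask what overexpression would have to do to produce this whole result. Adding randomly placed molecules does not raise a density-normalized pair correlation, and randomization at matched density accounts for chance overlap. We would need the fusions to create spatial structure of their own.

Could they? The N-terminal tag leaves the C-terminal lipid anchor of NRas intact, and both fluorophores are largely monomeric. Ras clustering and binding of active Ras to PI3K are established behaviours, so we have little reason to attribute their existence to the tags. Your labmate has a stronger case about amounts. Extra NRas can recruit more effector, and expressing one tagged PI3K subunit can shift the balance and activity of p85 and p110. That could appreciably change cluster occupancy and the colocalized fraction, but is less likely to invent the association. Transient transfection gives us a useful range of expression, so we can check in the same data whether the pattern persists in the lowest expressers.

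We should also ask whether imaging could supply the structure. Residual blinking would mostly appear near the 20–30 nm resolution and would not correlate two different labels. Membrane folds or uneven contact with the glass could correlate them, but would have to be pervasive at around 100 nm to explain everything. That is less likely if we analyse and randomize within flat, well-spread parts of the footprint.

We can reasonably read the result as evidence that tagged NRas and PI3K cluster and share membrane domains on a scale of about 100 nm in these cells. The qualitative organization is likely to be real, although it does not demonstrate direct binding. We would report the sizes and overlap as measurements of the expressed fusions, and turn to endogenous tagging if native values are needed.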